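Fluorescent lactate sensors are used to compare metabolism between fly brains. Chemical fixation looks certain to erase their readings, which would make live imaging compulsory. However, resting differences between genotypes remain visible after brief cold fixation, possibly because the sensor's shape is preserved.

In laser capture, neurons are cut from frozen sections dehydrated with ethanol and xylene. Soluble fluorescent labels vanish, probably by leakage, but labels fused to proteins that span the membrane several times still outline the cells. Both cases show that a plausible account of damage doesn't tell you what stays measurable.

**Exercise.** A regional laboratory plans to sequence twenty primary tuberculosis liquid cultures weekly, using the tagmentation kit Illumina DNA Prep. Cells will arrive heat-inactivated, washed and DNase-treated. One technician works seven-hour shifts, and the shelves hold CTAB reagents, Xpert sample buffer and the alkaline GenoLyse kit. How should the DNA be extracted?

**Solution.** The choice turns on whether a harsh step really removes what the assay needs, and reasoning alone tends to overstate that loss. Alkali corresponds to the fixative or solvents, and double-stranded DNA to the fluorescence. Rejecting it unseen leaves CTAB, which outlasts the shift. The analogy supplies no mechanism, however, and cannot choose between reagents.

GenoLyse is known to be capable of CTAB-like mapping and depth once purified. Pilot it on individual cultures, heating at 95°C for ten minutes. Precipitate 190 µL of cleared lysate with 19 µL of 3 M sodium acetate and 1 mL of cold ethanol. Wash, redissolve and clean with an equal volume of AMPure XP beads. Avoid Xpert buffer, whose libraries fail despite high yields. Screen extracts with a roughly 600 bp mycobacterial PCR, which reveals that problem, and confirm by sequencing.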